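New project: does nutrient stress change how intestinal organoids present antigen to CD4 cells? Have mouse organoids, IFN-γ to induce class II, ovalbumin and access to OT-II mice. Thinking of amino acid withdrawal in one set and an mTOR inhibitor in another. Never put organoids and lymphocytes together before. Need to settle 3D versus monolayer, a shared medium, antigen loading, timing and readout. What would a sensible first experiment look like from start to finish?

I'd stress and load intact 3D organoids, then wash and coculture briefly in complete medium, since starvation and mTOR inhibitors both suppress T cells directly. Monolayers are better if you later need apical loading.

1. Grow organoids for three days, then add 10 ng/ml IFN-γ for 24 to 48 hours, reducing it if they deteriorate.
2. Release them from Matrigel with cold recovery solution. Compare complete medium, matched amino acid-free medium and 250 nM Torin 1 for six hours, with 0.5 to 1 mg/ml ovalbumin throughout. Confirm stress by loss of phospho-S6.
3. For each condition, include no antigen and a final-hour pulse of 1 μg/ml OVA 323-339 instead of protein.
4. Wash three times. Dissociate a spare well to measure cell number, viability and surface I-Ab.
5. Combine roughly 100 organoids with 100,000 purified OT-II CD4 cells in triplicate round-bottom wells. Use RPMI with 10% serum, 50 μM mercaptoethanol, EGF, Noggin, R-spondin and 5% Matrigel.
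6. Read CD69 and CD25 at 18 to 24 hours, alongside T cells alone and peptide-pulsed splenocytes.

Pilot this without stress first, and check that the organoids are H-2b. If only splenocytes work, try rested OT-II effectors, which need less costimulation. A change with protein but not peptide points to uptake or processing, provided a peptide titration shows you aren't saturating the response. Fluorescent ovalbumin helps separate the two. If Torin lowers both responses similarly, suspect general suppression or drug carryover, even after washing and with normal viability and I-Ab.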